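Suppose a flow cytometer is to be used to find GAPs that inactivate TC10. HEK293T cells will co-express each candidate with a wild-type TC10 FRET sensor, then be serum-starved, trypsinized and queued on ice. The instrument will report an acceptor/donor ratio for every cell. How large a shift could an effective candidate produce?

Ordinarily one subtracts the candidate's ratio from the sensor-only ratio, but here that would hide real GAPs. The ratio tracks the fraction of active sensor, which cannot go below zero. Therefore:

largest possible decrease = sensor-only ratio − fully inactive ratio.

Starved, trypsinized, chilled HEK293T cells put this sensor at baseline, making that difference roughly zero whatever the instrument. Fixed, attached monolayers read nearly fully active, making it almost the whole range. It follows that you should fix unstarved cells in place and seek the decrease in the plate.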